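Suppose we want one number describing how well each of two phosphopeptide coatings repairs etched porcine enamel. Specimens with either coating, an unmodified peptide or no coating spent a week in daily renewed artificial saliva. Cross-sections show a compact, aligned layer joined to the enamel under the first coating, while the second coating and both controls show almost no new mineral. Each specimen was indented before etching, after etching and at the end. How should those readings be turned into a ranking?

The controls remained almost bare after a week in artificial saliva. That matters because rankings become unreliable when a highly supersaturated solution drops disordered mineral on every specimen, probably through spontaneous precipitation. A good template and a poor one can then score alike, and both need retesting where deposition is slower. Here deposition was already slow, and the first coating shows that there was time for growth. The standard calculation applies, and we can derive it from each specimen's history.

1. An indenter measures hardness as peak load divided by projected contact area. Using the same settings throughout, average the indents on a specimen to obtain S when sound, E when etched and T after treatment.

2. Acid removes mineral and leaves a porous surface that yields more easily. The hardness lost is S − E.

3. New mineral that joins the remaining crystals helps to carry load again. The hardness regained is T − E.

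4. Specimens differ in their starting hardness and in how much they lose, so express the gain as a fraction of the loss: R = (T − E)/(S − E). If nothing changes, T equals E and R is zero. If hardness is fully restored, T equals S and R is one.

5. The medium may contribute a little on its own. Subtract the mean R of uncoated specimens from the mean R of each coating to estimate what that coating adds. Comparing a coating with its unmodified counterpart estimates what phosphorylation adds.

6. Calculate the difference in mean R between the two coatings, with a confidence interval, treating separate teeth as the replicates.

Rank the coatings by R and check the order against the cross-sections, since hardness alone does not establish alignment. A low score for the second coating can be accepted as poor performance under these conditions.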